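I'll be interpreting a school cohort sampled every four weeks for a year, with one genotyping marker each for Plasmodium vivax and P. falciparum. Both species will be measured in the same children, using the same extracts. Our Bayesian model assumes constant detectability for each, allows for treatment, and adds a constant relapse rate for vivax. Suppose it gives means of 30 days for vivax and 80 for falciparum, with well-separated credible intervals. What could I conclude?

Readers will ask whether the groups differ in age or access to care, but both estimates come from the same children.

I'm more concerned that only one side of the comparison has a second way to explain repeated sightings. Give a model the choice between "still there" and "back again", with data that can't decide, and its own leanings enter the estimate. A difference between two fits may then reflect that extra freedom.

Falciparum has no relapses, and its duration is generally recovered unless detectability is low or the Weibull shape is small. For vivax, three months of one allele can be recast as three month-long episodes joined by relapses. I might have expected errors in both directions, but this model family is known to prefer the fragmented account, shortening both duration and time to relapse. Two species with equal persistence could thus appear very different.

So I couldn't conclude that vivax clears faster. I'll simulate each species separately on our schedule, taking vivax means out to 90, 120 and 180 days and varying shape, detectability and relapse rate, then refit with our priors untouched. Any truth that returns about 30 days stays in contention. I'll also count consecutive positives and refit vivax without relapses. Mostly isolated positives and a similarly short estimate would support brief infections, though missed detections also break runs. Unless the simulations recover long durations, I'll write that 30 days is a probable lower bound and leave the species unranked.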